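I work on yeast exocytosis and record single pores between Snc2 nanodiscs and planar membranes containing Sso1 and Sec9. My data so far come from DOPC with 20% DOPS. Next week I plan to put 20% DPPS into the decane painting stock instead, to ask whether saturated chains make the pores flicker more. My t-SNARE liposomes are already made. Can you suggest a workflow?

Skip that stock. DPPS hardly dissolves in decane, so the membranes may fail or lack DPPS, and DOPS cannot report on saturated chains. For each composition, blend 5 µL of lipids suspended in water (30 mM) with 1 µL of your liposomes. Dry the blend across the aperture for an hour under vacuum. Rehydrate from inside the cup, push buffer through the blockage, fill the cis side and reseal using a brush wetted with lipid-free decane. Your yeast proteins may not survive drying, so begin by checking for pores in the DOPS version.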